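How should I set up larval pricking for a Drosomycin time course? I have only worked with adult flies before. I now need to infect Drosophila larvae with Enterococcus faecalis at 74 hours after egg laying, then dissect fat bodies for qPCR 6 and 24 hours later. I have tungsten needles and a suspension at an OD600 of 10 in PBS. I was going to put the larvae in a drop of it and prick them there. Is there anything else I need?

You need mineral oil. Larvae are under internal pressure, and pricking them in a watery drop often sends gut and fat body out through the wound, even with a fine needle. You would be damaging the tissue you plan to dissect.

Use your suspension only as a brief dip for rinsed larvae, since the coating is enough to infect. Move them into 50 µL of oil on about eight layers of parafilm, and prick the side of abdominal segment 7 or 8 with a tip of roughly 1 µm. Leave them in the oil, on ice, for ten minutes before they go onto fresh food. Reject any with tissue showing, and later dissect only those pricked animals that have a melanized clot.

Both time points need sterile wounds and unwounded larvae, given the same oil and chilling. Injury alone activates immune genes, so verify infection by bacterial 16S rRNA relative to a host transcript, against uninfected larvae.

This advice comes from bench experience without measured rates, so first count protrusions and overnight survivors in a practice batch.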